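When does a total deserve its name? "Fluid retained", calculated as drink minus urine, includes water that passes through the bowel unabsorbed. A concentrated milk drink can thus appear to rehydrate better than it does.

"Plant pathogens", summed from soil DNA in grass pots, includes parasites of any plant. An apparent change in the grass's disease risk can come from one fungus that probably infects moss. Both totals admit outsiders.

Exercise.

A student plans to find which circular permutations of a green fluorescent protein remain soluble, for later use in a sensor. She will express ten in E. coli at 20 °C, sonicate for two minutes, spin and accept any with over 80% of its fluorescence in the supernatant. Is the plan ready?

Solution. Her total also admits outsiders, which can only raise it. Suspended aggregates would be counted just as bowel water and the moss fungus are, letting poorly soluble designs pass.

Brightness does not rule out aggregation, and sonication can disperse aggregated fluorescent protein into the supernatant, probably as tiny particles. She should instead rock the cells for 15 minutes in mild detergent (B-PER, 4 mL per gram), spin above 20,000 × g for 10 minutes, and calculate supernatant fluorescence over supernatant plus pellet at equal volumes. Because laboratories report mixed results, she should compare both methods on split cultures. Provided that soluble mEGFP extracts fully with each, a design passing only after sonication is suspect.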